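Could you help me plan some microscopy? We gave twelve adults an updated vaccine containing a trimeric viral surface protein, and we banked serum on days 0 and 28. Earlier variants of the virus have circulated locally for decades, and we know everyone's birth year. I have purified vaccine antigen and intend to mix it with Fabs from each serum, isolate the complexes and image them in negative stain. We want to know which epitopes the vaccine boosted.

Add older variants of the protein now, and map both bleeds against each one. Your vaccine can activate memory B cells that bind it weakly, because their many receptors hold on together. A single Fab lacks that help. Without rebinding, the fraction still attached is exp(−k_off × t), where k_off is the dissociation rate and t is the time since free Fab was removed. At 0.001 per second, about a sixth survives half an hour. Extra Fab or longer incubation cannot stop this loss, but an antigen resembling the priming strain may retain those Fabs.

1. Use the birth years to choose variants your donors probably met, including one from childhood. Express their trimeric ectodomains.
2. Set up separate reactions for each bleed with each antigen, including the vaccine antigen. Pooled variants would look alike in stain, and omitting day 0 would confuse old immunity with boosting.
3. Incubate about 500 µg of Fab/Fc digest with 10 µg of antigen for 16–20 hours at room temperature.
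4. Purify by size exclusion and stain promptly at about 20 µg/mL, with equal delays throughout.
5. Collect 100,000–400,000 particles per complex. Estimate occupancy from side views and resolve neighboring sites by three-dimensional classification.
6. Compare days within each antigen, then combine all sites that appeared or increased. If microscope time is short, pilot several donors and keep the antigens that add sites.
7. Check sites found only on older variants by competition assays on paired sera. If possible, isolate a matching monoclonal and measure its Fab kinetics on both antigens. Weaker but real vaccine binding supports recall. To image that binding, incubate a threefold molar excess of Fab with antigen for an hour and skip the column.

Direct evidence for such misses is thin, and loss during purification remains an untested explanation. Report unseen sites as undetected, and do not treat counts as titers, since they also reflect affinity.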